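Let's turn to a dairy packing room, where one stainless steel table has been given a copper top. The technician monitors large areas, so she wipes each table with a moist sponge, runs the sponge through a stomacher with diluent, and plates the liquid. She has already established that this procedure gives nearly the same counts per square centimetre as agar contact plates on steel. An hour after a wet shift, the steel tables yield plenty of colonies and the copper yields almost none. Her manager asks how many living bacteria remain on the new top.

The usual move is to divide the sponge count by the recovery efficiency established on steel. Its flaw is the assumption that cells from both metals tolerate the trip equally well. Bacteria on copper may be injured yet recoverable. Put them straight onto gel and they can grow. Scrub them off and pound them in a stomacher, and many apparently die. Sponges behave much like swabs here, so a contact plate may show a hundred to a thousand times more colonies, however well the methods agreed on steel.

So what should she do? First, she marks separate, equal patches on each metal, some for sponging and some for contact plates. She never samples a patch twice.

Second, she matches the time since contamination, the medium and the incubation.

Third, she cultures all the sponge liquid, filtering it if the volume is large. A blank means below detection, and a gap calculated from that detection limit is a minimum.

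Fourth, she takes the mean log10 contact count and subtracts the mean log10 sponge count. Call that G. She calculates it for each metal. Steel's G captures ordinary collection differences, and copper's G minus steel's G estimates the extra effect of copper. If that comes to two, her steel calibration is off a hundredfold.

Fifth, she calculates efficacy within each method, as mean log10 steel count minus mean log10 copper count, and labels both results. For the manager's question, she gives the contact count, since it captures more recoverable cells.

Would switching media rescue the sponge? Probably not, although she can check by splitting one eluate between two media.

Remember that revival is an inference, and the rough factor comes from narrow laboratory evidence. A dairy's spores, copper-tolerant organisms or freshly deposited cells could shrink the gap. Her own patches will tell her.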